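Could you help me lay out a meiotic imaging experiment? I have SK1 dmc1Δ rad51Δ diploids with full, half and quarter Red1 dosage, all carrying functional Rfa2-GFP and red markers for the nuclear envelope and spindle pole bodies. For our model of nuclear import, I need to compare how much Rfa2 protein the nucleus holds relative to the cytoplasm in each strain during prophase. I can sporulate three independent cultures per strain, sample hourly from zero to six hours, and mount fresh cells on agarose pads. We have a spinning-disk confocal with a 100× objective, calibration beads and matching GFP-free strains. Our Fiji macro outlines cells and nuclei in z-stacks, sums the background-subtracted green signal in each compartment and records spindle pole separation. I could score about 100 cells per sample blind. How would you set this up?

Your strains and macro suit this comparison. Without Dmc1 and Rad51, resected breaks persist and collect RPA, and lowering Red1 will probably reduce break formation, so the nuclei may look very different between strains. That would undermine a measurement based on spot counts or peak brightness. Summing green signal through the nucleus, however, counts both bound and diffuse Rfa2, and the red envelope provides a boundary independent of it. Binding to DNA may well contribute to nuclear accumulation, so the ratio will reflect retention as well as transport, but bound protein is part of the amount you want to measure.

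Reduced Red1 could also weaken the checkpoint arrest, creating a risk of comparing prophase cells with cells that have moved on. Your spindle pole measurements identify those that have left prophase, and hourly sampling should expose major timing differences. Autofluorescence matters because the cytoplasmic signal will probably be faint, but the matching GFP-free strains supply that background. Fresh mounts avoid cumulative bleaching and prolonged time under agarose, and differences in overall illumination largely cancel within each cell's ratio.

I would go ahead with what you have. Sporulate the three dosages side by side in three independent runs, with their GFP-free partners, and sample hourly from zero to six hours. Collect whole-cell stacks at fixed settings that keep the brightest late foci within the camera's range, using the beads to compare sessions. Score about 100 cells per sample blind, and calculate summed nuclear over summed cytoplasmic signal for cells with unseparated poles, treating the earliest samples as the premeiotic and S-phase baseline. Plot each culture's median over time and compare strains with the three cultures as your replicates.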